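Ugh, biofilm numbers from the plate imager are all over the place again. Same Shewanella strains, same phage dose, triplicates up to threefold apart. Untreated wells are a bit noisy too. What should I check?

My first suspect is uneven inoculum or phage timing, since small differences in cell density at infection get amplified by lysis and regrowth. Start from one well-mixed culture at a fixed OD, and add diluted phage by multichannel in at least 10 µL.

The noisy untreated wells suggest some plate or imaging error too, so look at the raw images first. If discordant wells look alike, fix the focus and threshold. If the film is patchy or torn, image more fields and handle it gently, as Shewanella pellicles break easily. If outliers sit around the edge, fill those wells with water and keep lidding consistent.

Next time, run six scattered replicates with OD readings. Wells that lyse together but regrow at different times suggest chance resistant mutants, so score before regrowth.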